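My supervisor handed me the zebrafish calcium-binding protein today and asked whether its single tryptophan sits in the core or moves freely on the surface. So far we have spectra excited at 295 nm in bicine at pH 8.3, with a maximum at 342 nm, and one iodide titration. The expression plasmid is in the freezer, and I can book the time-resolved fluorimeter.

Before interpreting 342 nm, I need to know whose light it is. Folded proteins can lower a tyrosine's pKa to 7-8, so at pH 8.3 I may have tyrosinate. It absorbs at 295 nm and fluoresces at 340-345 nm, which would make a core tryptophan seem more exposed. More iodide points would only refine a slope averaged over both emitters.

My first job is therefore a variant without tryptophan, measured under exactly the same conditions and at equal concentration. If its emission is trivial, I can analyse the native protein as usual.

If it fluoresces, I will compare its pH titration at 295 nm absorbance with that of free tyrosine, watching for unfolding and impurities. I will also make 7-azatryptophan protein by washing an auxotroph, starving it for about 30 minutes and adding the analogue before induction. Excitation at 310 nm with detection near 380 nm should isolate it, provided unlabelled protein is blank and calcium binding is preserved.

Then I can fit r(t) = r₀exp(−t/θ) to the anisotropy. A θ matching overall tumbling means the residue is fixed. Roughly 1 ns means it moves, which favours a surface location without establishing it.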